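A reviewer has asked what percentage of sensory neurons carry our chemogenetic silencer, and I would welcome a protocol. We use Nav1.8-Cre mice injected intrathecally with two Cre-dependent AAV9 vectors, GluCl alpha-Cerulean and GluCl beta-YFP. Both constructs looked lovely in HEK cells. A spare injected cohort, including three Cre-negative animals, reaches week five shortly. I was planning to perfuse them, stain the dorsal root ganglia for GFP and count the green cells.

Order an RNAscope kit before you perfuse, and base your answer on the tags' mRNA. Despite their brightness in culture, these fusions can be so faint in ganglia that antibody counts shift with the threshold and probably miss cells.

1. Obtain control probes and an eGFP probe, confirming that it matches both tags if they were recoded.
2. Cut fixed cryosections under RNase-free conditions, treat with hydrogen peroxide and protease, and hybridise for two hours at 40°C. Run the negative probe in parallel, and verify RNA quality with the positive probe.
3. Amplify, develop, add a neuronal marker and image everything at the same settings.
4. Outline 300 or more neurons per mouse. Report the percentage exceeding the negative-probe mean by more than two standard deviations.
5. Repeat this in your three injected Cre-negative animals, because uninjected tissue cannot show leak.

Tell the reviewer that the probe detects either subunit and cannot demonstrate assembled channels. The evidence against antibodies is thin, so you could use them if a pilot gives clearly distinct positives and matches hybridisation on neighbouring sections.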